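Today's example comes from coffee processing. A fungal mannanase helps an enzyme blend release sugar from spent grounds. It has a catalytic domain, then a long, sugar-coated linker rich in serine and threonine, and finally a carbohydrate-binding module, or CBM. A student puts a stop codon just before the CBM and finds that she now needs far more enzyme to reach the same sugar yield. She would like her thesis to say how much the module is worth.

Remember what her mutant still carries. A leftover glycosylated linker can make an enzyme worse on biomass than its bare catalytic domain, inflating the CBM's apparent worth, perhaps severalfold. She needs a second truncation without the linker, ending a few residues beyond the domain's last helix, since tighter cuts may cost stability. Then she finds the molar doses giving equal yields. Bare domain divided by full-length gives the net benefit of CBM plus linker. Linker-bearing divided by bare gives the leftover's effect. Laboratories disagree about this penalty, so test it with your own enzyme.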